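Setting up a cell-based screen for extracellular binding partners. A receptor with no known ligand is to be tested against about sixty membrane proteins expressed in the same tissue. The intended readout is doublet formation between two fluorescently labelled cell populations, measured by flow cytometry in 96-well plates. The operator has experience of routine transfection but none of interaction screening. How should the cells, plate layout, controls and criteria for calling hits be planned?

Use suspension HEK293 cells, with receptor and GFP in one population and one candidate plus mCherry in the other. They transfect well and avoid trypsin, which can strip surface proteins. Adherent 293T cells lifted with EDTA also work. Co-transfect at about 4:1 test to fluorescent plasmid and assay at 48 hours. Confirm surface expression with an antibody or extracellular tag, since a candidate that stays inside is untested.

Before screening, optimise with a known pair such as CD2 and CD58, aiming for at least fivefold over background. Start with 50,000 cells of each colour in 100 µl of HBSS containing calcium, magnesium and 1% BSA. Shake gently for 30 to 60 minutes at room temperature, then acquire at least 10,000 fluorescent events at low speed. Standardise resuspension, and turn off the usual singlet gating, which would discard the result.

Each replicate fits on two plates, one with receptor cells and a matching one with empty-vector GFP cells to expose sticky candidates. Alongside the sixty candidates, scatter eight wells of empty-vector mCherry cells and four positive controls per plate. Include receptor against itself, since homophilic binding could explain the missing ligand, and single-colour wells for compensation. Mixing a negative pair immediately before acquisition estimates chance coincidence. Run three independent transfections, changing well positions to offset settling and timing effects.

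Score double-positive events as a percentage of all fluorescent events. Reasonable starting criteria are three robust standard deviations above the plate median and twice the candidate's matched control, in at least two of three runs. Inspect strong wells by microscope, as large aggregates can escape counting.

Resequence hits, retest with colours swapped, and confirm by antibody blocking or soluble ectodomain binding. If the positive control works but nothing scores, try staining the panel with multimerised receptor ectodomain, which can also help when the receptor traffics poorly. A blank screen does not exclude secreted ligands, cis partners or ligands needing a second subunit. A receptor may also need its partner in its own membrane to bind a neighbour's copy. Whether this affects doublet assays is uncertain, but favoured candidates that naturally share a cell with the receptor can be retested with the candidate in both populations, omitting the receptor as a control for homophilic binding.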